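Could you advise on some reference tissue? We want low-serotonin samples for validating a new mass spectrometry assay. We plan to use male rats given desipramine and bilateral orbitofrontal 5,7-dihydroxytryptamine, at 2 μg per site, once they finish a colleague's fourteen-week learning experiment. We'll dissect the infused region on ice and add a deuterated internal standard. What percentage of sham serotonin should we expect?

You are counting on a change still being present long after it was triggered. Where something can refill, a deep fall may leave almost no trace in the last sample. During simulated digestion of oily medicines, for example, drug in the watery phase can drop sharply and then partly come back, possibly because the fluid's capacity to carry it is only briefly overwhelmed.

Your rats will pass through their low point during your colleague's experiment. Their serotonin cell bodies mostly survive a cortical infusion, and probably send out new fibres. You would receive the tissue after the rebound, and might blame an accurate assay for reading high.

Expect roughly 100% of sham. Orbitofrontal serotonin is around 20% at three weeks but can recover completely by about three months. The evidence is limited, so a modest deficit might remain, and medial prefrontal lesions recover only partly, but neither makes a dependable low reference. Arrange a separate cohort with identical infusions and its own shams, and collect it at three weeks. Assuming an SD of 30 percentage points, four per group plus spares should establish the deficit. If your colleague's decisive tests begin then, assay part of each sample by an established method to verify the lesion procedure for both projects.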